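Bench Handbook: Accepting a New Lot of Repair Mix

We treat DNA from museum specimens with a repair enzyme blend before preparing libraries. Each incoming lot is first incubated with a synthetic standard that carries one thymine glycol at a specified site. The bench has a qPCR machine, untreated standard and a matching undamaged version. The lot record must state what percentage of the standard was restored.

The signal comes from restored molecules plus damaged ones that the polymerase manages to copy. Primers ending before the lesion allow enough read-through to flatter a weak lot.

1. **Overlap the lesion, ending one base beyond it.** Put the primer's second-to-last base, A, opposite the damage. This holds unrepaired DNA back some five to six cycles.
2. **Purify the DNA and use non-proofreading Taq.** Proofreading shrinks that separation to around one cycle.
3. Try ends from −1 to +2 (lesion at 0) on both pure standards, because the optimum is known for only one sequence context.
4. Load 1 attomole to 1 femtomole, since less risks false positives and more amplifies too early. Use a non-amplifiable partner strand so that it adds no signal.
5. Run ten cycles descending from 64 to 60 °C, then thirty at 60 °C, to sharpen discrimination.
6. Normalize to a lesion-free amplicon on the standard, then to the undamaged control, to cancel loading differences: f = 2^(−ΔΔCt), assuming doubling.
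7. Record 100(f − b)/(1 − b), where b is untreated standard's f, to remove residual background. Verify resolution with known mixtures.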